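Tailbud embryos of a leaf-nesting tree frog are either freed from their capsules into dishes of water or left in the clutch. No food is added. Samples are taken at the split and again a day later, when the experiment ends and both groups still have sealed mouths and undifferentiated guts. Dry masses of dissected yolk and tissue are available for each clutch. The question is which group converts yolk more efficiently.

Measured dry gain equals tissue built from yolk plus anything contributed by swallowing. The second term matters when larvae have working mouths and guts, since even clean-looking water offers microbes and debris. Such larvae need gut inspection before growth is credited to yolk.

These embryos had sealed mouths and nonfunctional guts throughout, so that term is zero. Tissue gain therefore equals efficiency multiplied by yolk loss. Divide dry tissue gained by dry yolk lost for each clutch and treatment, and compare the treatments within clutches as usual.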